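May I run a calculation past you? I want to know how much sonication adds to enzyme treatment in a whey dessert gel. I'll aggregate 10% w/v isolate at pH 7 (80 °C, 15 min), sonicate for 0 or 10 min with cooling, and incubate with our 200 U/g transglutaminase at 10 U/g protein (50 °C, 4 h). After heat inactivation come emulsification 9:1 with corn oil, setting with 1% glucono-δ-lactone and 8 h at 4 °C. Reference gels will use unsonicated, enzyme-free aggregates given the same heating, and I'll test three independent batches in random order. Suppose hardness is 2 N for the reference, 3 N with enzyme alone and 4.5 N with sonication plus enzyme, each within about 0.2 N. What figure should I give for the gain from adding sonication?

The comparison that answers your question is between the two enzyme-treated gels, since they differ only in sonication. The reference tells you what the enzyme preparation had already contributed.

That preparation does bring extra material. At 10 U/g protein from a 200 U/g powder, you add 50 mg per gram of protein, or about 0.5% w/v, most of it probably carrier. This could account for a little of the step from 2 to 3 N. However, both enzyme-treated gels receive the same amount, so its direct effect cancels. To explain a further 1.5 N, that small quantity would have to act very differently with sonicated aggregates, which is unlikely.

I also considered whether whey suits a treatment that works most readily on casein. Transglutaminase needs accessible glutamine and lysine residues, which flexible caseins offer and native whey proteins largely hide. Your 80 °C step unfolds much of the whey protein and produces the soluble aggregates needed for acid setting, so the material has the necessary properties. The firmer gel with enzyme alone is consistent with that, and cooling during sonication keeps it from being simply a second heat treatment.

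I would report that sonication added 1.5 N, a 50% increase in hardness over enzyme treatment alone. If the 0.2 N uncertainties are independent, that is roughly 1.5 ± 0.3 N, or a gain of about 38–62%, with a formal confidence interval to come from your three within-batch differences. The 2.5 N, or 125%, increase over the reference belongs to the combined treatment. You would need a sonication-only gel to claim synergy, but not for the gain you are asking about.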